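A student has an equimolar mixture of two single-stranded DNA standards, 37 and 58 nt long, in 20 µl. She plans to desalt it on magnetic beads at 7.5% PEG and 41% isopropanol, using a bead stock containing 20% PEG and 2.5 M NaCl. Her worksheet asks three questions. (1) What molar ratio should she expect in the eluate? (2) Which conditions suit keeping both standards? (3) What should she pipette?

(1) Bead binding of short single strands depends steeply on length. At 41% isopropanol, only about a tenth of the 37-mer is recovered, against four-fifths of the 58-mer, so expect roughly 1:7.

(2) The shortest wanted strand decides. She needs at least 51% isopropanol, still at 7.5% PEG, to recover about four-fifths of the 37-mer.

(3) For sample volume X and isopropanol percentage Q, the total volume is V = X/(0.625 − Q/100). She adds 0.375V of beads and QV/100 of isopropanol, here 65 µl and 89 µl.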